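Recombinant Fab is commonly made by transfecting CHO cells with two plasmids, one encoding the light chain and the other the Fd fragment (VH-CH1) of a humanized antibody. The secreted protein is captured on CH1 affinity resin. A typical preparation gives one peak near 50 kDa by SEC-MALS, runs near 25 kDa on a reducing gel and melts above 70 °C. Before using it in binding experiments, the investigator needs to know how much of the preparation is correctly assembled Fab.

The natural first move is to compare each result with that expected of Fab and accept the batch when all agree. Yet an Fd homodimer passes the same tests. Although the chaperone BiP normally retains unpaired CH1 inside the cell, some heavy chains pair with themselves and are secreted even when light chain is available. The resulting disulfide-linked dimer has the size, resin binding and thermal stability of Fab. It should not be expected to bind antigen, so counting it inflates both purity and active concentration.

Chain pairing must therefore be measured directly.

1. Calculate the masses of Fd–light, Fd–Fd and light–light, subtracting 2 Da per disulfide and allowing for modifications. Search for all three by non-reduced intact LC-MS. This is the decisive test, because reduction erases the pairing.
2. Express Fd alone and purify it identically. Plentiful, clean dimer reveals a susceptible sequence and supplies a standard, but does not measure contamination in the original batch.
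3. Resolve the batch's reduced chains and determine the calibrated molar Fd:light ratio, R. If only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1).
4. If there is dimer, raise the light-chain plasmid, trying a fivefold excess. Light-chain affinity capture should also remove it, although this rests on reasoning and needs checking. Mutating interface residues in heavy-chain CDR2 or CDR3 is a further option.
5. Repeat the intact mass and binding measurements after any change. Binding alone is insufficient, since a mixture also binds.

The behavior depends on sequence, and its frequency is not established. Many antibodies give essentially no homodimer, but CDR3 length or charge cannot identify them reliably. Until pairing has been measured, describe the preparation as consistent with Fab, Fd homodimer or a mixture.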